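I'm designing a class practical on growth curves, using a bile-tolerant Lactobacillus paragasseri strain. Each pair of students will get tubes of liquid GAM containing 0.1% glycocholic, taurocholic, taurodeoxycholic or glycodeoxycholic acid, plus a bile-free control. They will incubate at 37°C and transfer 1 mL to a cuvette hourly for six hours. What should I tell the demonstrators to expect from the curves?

Before predicting any curve, ask whether every tube will still be a liquid at the end. Giving several additives the same percentage doesn't guarantee that they leave the medium in the same condition, and a culture that congeals can't be transferred representatively.

With a tolerant strain, the glycocholic and taurocholic curves should lie near the control, while the taurodeoxycholic curve may gradually fall behind. I can't predict the glycodeoxycholic curve. Students may get misleading values in either direction and read them as toxicity or tolerance, or get no late values at all.

That is because 0.1% glycodeoxycholic acid can turn a GAM culture solid over time. This is only sparsely documented, and neither its timing nor its cause is established. Make up that tube at 0.05%, where a six-hour run is feasible and you can expect growth to lag behind the control. Leave the other three at 0.1%, including the closely related taurodeoxycholic acid. Rehearse the whole practical with your batch of GAM, tilting and pipetting inoculated and uninoculated tubes every hour.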